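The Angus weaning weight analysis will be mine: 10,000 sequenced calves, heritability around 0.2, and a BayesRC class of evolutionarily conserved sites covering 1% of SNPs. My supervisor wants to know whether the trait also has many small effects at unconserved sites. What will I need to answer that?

Ordinarily I'd just count the unconserved effects, but BayesRC can fit hundreds to thousands outside an annotation that holds all of a simulated cattle trait's causal variants. I need that baseline for our calves.

I'll build several traits from their genotypes using only conserved causal sites, keeping our heritability and sample size while varying effect numbers and sizes, then rerun the identical model. If our real unconserved count is much higher, I'll present the excess as possibly real. If it's comparable, I'll tell my supervisor the count supports neither answer.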